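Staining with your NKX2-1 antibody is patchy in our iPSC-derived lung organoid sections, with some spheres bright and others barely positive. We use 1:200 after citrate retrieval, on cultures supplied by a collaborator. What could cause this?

My best bet is real variation between spheres. iPSC-derived lung cultures often contain non-lung endoderm, and can lose NKX2-1 with passage. Bright and dim spheres side by side, each fairly uniform within itself, would fit that well.

The quickest check is to stain adjacent sections alongside known positive lung tissue and a no-primary control, then compare the pattern with these causes:

- If dim spheres are scattered among bright ones, suspect mixed identity. Stain for CDX2 (gut) and HNF4A (gut or liver), plus proSP-C for alveolar cultures or TP63 for airway. Airway cells can be NKX2-1 low and still be lung. If non-lung spheres are common, ask your collaborator for an earlier passage or a re-sort on CPM or a lung reporter.
- If signal varies by block, sphere size or depth, suspect fixation. Another nuclear antibody will often fade in the same places. Next time, release the spheres from the gel and fix in fresh 4% paraformaldehyde for 30 to 60 minutes at room temperature.
- If the control is also weak, retrieval or dilution is probably marginal. Compare citrate with Tris-EDTA at pH 9 for 20 minutes at 95 to 100°C, and try 1:50, 1:100 and 1:200 overnight at 4°C. Frozen sections may need gentler retrieval.
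- If signal follows position on the slide, look for drying, bubbles or incomplete dewaxing. Use fresh solutions and keep sections fully covered in a humid chamber.

Score only nuclear signal, at a fixed exposure, and check DAPI so that dying or barely grazed spheres aren't counted as negative. If the result stays ambiguous, a second antibody clone or NKX2-1 RNA in situ hybridization should settle it.

Before using more sections, ask your collaborator for the passage number, fixation conditions and percentage of NKX2-1 positive cells at the last check. If they have a reporter line, a live image from before harvest may already show the same patchiness.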